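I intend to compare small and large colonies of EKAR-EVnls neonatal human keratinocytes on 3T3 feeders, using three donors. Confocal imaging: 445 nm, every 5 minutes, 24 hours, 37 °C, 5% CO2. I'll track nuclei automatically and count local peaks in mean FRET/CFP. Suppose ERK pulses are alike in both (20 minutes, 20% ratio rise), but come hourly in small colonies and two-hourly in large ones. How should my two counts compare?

I'll start with what each nucleus should show. Over 24 hours, hourly firing gives about 24 pulses and two-hourly firing gives about 12. A 20-minute pulse spans about four frames, and even the hourly pulses have roughly 40 minutes between them, so I don't expect many to be missed or merged.

My first worry is false peaks from noise, movement or focus drift. Adding the same number to both groups would shrink the contrast: 12 extra peaks per day would turn 24 versus 12 into 36 versus 24. Accepting every tiny local maximum could do that. But I am averaging over a whole nucleus, and taking a ratio cancels much of the intensity change caused by movement and focus. I'd roughly expect residual noise of a few percent, against a 20% rise lasting several frames. An ordinary prominence threshold near 10%, with a minimum width of two frames, should separate them well. A short recording with a MEK inhibitor would show the remaining false count.

I also wonder about division, because EKAR-EV can respond to CDK1 around mitosis, and nuclear envelope breakdown disrupts tracking. If one colony type divides more, it will collect more of these events. Still, that is at most about one event per cell per day, against a true difference of 12. It cannot change the comparison much, and I can exclude the frames around mitosis.

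So I expect the small colonies to give about twice the count of the large ones, roughly 24 versus 12 peaks per nucleus over a complete recording. I'd use the same peak criteria for both and express the counts per tracked cell-hour, about 1 versus 0.5, so that colony size and broken tracks don't affect the comparison.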